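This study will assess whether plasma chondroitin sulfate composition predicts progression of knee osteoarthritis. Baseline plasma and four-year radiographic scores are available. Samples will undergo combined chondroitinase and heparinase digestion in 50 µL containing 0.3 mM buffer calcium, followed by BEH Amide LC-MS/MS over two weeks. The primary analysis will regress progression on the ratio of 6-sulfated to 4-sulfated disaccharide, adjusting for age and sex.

Add EDTA to 2.5 mM in every completed digest, using 5.6 µL of 25 mM stock. The predictor is a ratio of isomers, so it is meaningful only while they remain separated. Heat inactivation alone leaves calcium unchelated, and this column reportedly degrades quickly under those conditions. The resulting overlap could distort the association in ways that covariate adjustment would not repair.

Before starting, we will confirm that EDTA exceeds the combined calcium and magnesium from buffer and plasma. Specimens, calibrators and blanks, all containing internal standard, will be sealed after the addition, held at 95 °C for 10 minutes and centrifuged at 3,400 × g for 5 minutes. Supernatants will pass through 30 kDa regenerated cellulose and receive one volume of acetonitrile. Polyethersulfone and polypropylene filter plates are excluded because of PEG-like leachables.

The rationale rests on limited observation, and plasma requires its own validation, including a suppression check. A pooled control will bracket each block. Blocks failing preset limits for retention, peak width or isomer resolution will be rerun before modeling.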